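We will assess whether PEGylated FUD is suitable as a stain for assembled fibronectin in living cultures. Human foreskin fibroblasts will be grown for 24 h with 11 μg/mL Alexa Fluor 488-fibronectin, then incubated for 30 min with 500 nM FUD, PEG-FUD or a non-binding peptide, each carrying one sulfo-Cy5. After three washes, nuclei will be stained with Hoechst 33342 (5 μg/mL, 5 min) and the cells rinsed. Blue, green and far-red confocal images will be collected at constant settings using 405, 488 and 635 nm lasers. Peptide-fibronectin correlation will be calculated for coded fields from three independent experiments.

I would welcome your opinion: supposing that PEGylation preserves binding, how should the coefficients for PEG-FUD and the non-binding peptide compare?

PEG-FUD should give a strongly positive correlation with labelled fibronectin, close to that of unmodified FUD, while the non-binding peptide should give a value near zero. As a rough expectation, Pearson coefficients might be 0.7 to 0.9 for the binders and below about 0.2 for the control.

Over 24 hours, the fibroblasts will incorporate the green fibronectin into fibrils. FUD binds the N-terminal region of fibronectin with nanomolar affinity, so 500 nM for 30 minutes should decorate those fibrils well. If PEGylation preserves binding, the far-red image will trace the same network. The non-binding peptide should mostly wash away, leaving dim background with little relation to the fibrils. Even the binders will fall short of a perfect correlation because of noise and differences in site accessibility.

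Bleed-through could mimic colocalisation if the green fibrils were also detected in the far-red channel, but these dyes are too well separated for that to be a realistic explanation. Alexa Fluor 488 emits maximally near 520 nm and is essentially unexcited at 635 nm, whereas Cy5 emits near 665 nm. Hoechst is further away still and marks nuclei. Moreover, the control cultures contain the same green fibrils imaged at the same settings, so any leakage would appear there too and could not create a difference between peptides.

The design is suitable as it stands. Fields should be averaged within each experiment, with the three experiments treated as the replicates. A PEG-FUD coefficient similar to that of FUD and well above the control would support its use as a stain for assembled fibronectin in living cultures.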